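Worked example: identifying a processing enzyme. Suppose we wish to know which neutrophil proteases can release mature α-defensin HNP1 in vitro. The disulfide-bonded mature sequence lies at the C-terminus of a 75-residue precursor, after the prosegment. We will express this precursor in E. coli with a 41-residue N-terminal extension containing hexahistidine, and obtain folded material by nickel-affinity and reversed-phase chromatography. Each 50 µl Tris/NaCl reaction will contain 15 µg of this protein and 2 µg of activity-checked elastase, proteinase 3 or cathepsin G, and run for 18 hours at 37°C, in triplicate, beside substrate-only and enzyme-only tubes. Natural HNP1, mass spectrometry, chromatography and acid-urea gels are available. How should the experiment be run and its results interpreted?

The substrate is roughly 12 to 13 kDa, so each tube holds about 1.2 nmol against roughly 0.08 nmol of protease. Complete conversion would yield about 4 µg of HNP1, enough for the available analyses. This is a generous enzyme dose and a long incubation, suitable for asking whether release is possible.

The extension could conceivably alter recognition. However, it lies about 45 residues from the maturation junction, beyond a largely flexible prosegment, whereas these proteases read only a few residues around the bond they cut. It would have to mask that junction persistently or disturb defensin folding to change the answer, and neither is likely with folded material. Cuts within the tag will mainly add fragments and remove it.

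A more relevant concern is mistaking a near-mature product for HNP1. The disulfide-bonded core resists proteolysis while the prosegment offers several sites, so a peptide with a few extra residues could migrate similarly. An internally nicked core could also remain held together by its disulfides. Mass spectrometry distinguishes these, since extensions add residue masses and each nick adds 18 Da.

The reactions should be run as planned, stopped with acid, and compared with natural HNP1 by acid-urea gel and reversed-phase chromatography, followed by mass analysis of the candidate peaks. A positive result is a product that co-migrates, co-elutes and has an average mass of about 3,442 Da, rising by 6 Da on reduction, and is absent from both control tubes. Fragmentation can confirm the Ala-Cys-Tyr-Cys N-terminus, while about 3,371 Da indicates loss of the first alanine, giving HNP2. Any enzyme meeting these criteria can release mature HNP1 in vitro. Longer products indicate incomplete processing, and no product means no detectable release under these conditions. Ranking rates would need earlier time points, and identifying the physiological enzyme would need evidence from developing neutrophils.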